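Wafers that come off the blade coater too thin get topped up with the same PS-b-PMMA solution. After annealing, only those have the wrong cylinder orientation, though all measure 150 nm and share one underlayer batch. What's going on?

The top-up is the likely culprit. A second blade pass can leave the first layer largely intact, even with the same solution. On heating, each layer probably forms domains before the boundary heals, so it starts ordering like a thinner film. The orientation set as the two join can survive a long anneal, even though the final thickness matches.

To confirm it, take pieces of one underlayer wafer, coat one to 150 nm in a single pass and another deliberately in two, and anneal them together. Compare orientation in cross section, bearing in mind that the layers can fuse without a seam.

- If only the two-pass piece is wrong, stop topping up. Rinse thin films off with toluene before annealing and recoat in one pass. A grafted or crosslinked underlayer should survive, but check its water contact angle the first time.

- If both are fine, whatever made those wafers coat thin may also affect orientation. Look for poor wetting, contamination or a drifting stage temperature, and for handling between the passes.

To get fewer thin wafers, fix the dispensed volume and gap, and check thickness on a scrap piece each session. If it runs low, raise the concentration roughly in proportion to the shortfall.

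For wafers already annealed, more heating is unlikely to help. A near-neutral solvent vapor anneal, such as acetone or THF with some tuning, may reset the structure, but stripping and recoating is more dependable.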